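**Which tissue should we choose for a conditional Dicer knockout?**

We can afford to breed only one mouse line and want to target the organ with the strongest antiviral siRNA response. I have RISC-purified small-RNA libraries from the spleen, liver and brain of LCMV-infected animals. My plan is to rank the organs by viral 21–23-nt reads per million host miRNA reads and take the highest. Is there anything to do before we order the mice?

**Accepted answer**

Rank the organs after separating out reads that start at a viral terminus with a non-templated 5′ G. These apparently Dicer-independent fragments survive RISC purification and spill from 20 nt into your window, so they could select the wrong organ. Find them with soft-clipped alignment, including clipped bases in length. Keep other terminal reads, where likely siRNAs concentrate. The inflation is uncertain and the filter may remove genuine products, so compare rankings with and without it. Before ordering, look for a peak near 22 nt on both strands.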